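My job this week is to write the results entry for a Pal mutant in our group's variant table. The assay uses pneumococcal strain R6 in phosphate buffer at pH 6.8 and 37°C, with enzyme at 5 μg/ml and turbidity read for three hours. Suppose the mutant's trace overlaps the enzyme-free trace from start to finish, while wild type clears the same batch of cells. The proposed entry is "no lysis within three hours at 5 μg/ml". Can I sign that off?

Sign it off as worded. I'll set down my reasoning so that I can explain it at group meeting.

A flat trace misleads when the recording stops early and someone then calls the enzyme inactive. Without reductant, Pal mutants with non-catalytic cysteines changed to serine cause little lysis of pneumococci for an hour or more, after which turbidity falls quickly. At least one kills about as well as wild type by three hours. Since wild type has no detectable lag at the same dose, a run timed to suit it would miss all that.

Here, though, the recording lasts three hours, which is long enough for those slow mutants to show themselves, and the entry claims only what was observed. My steps are the ordinary ones.

1. I'll confirm from the plate map that mutant and wild type share the same concentration and buffer, since both affect how soon lysis starts.

2. I'll use the wild-type curve as my evidence that these cells can be lysed under these conditions.

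3. I'll compare the mutant with the enzyme-free cells on the raw plot. Untreated pneumococci lose some turbidity, so a downward drift shared by both traces earns the mutant no credit. Overlap throughout means no detectable lysis due to the enzyme.

4. I'll leave the lag and maximal rate columns unfilled, because there is no completed drop to fit.

5. I'll put the strain, buffer, pH and temperature beside the entry, and file the three raw curves with it.

Three hours isn't established as a limit for every variant, which is why I won't shorten the entry to "inactive". But a statement confined to three hours needs no fourth hour to support it, so I have no reason to book another run. The table will read "no lysis within three hours at 5 μg/ml".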